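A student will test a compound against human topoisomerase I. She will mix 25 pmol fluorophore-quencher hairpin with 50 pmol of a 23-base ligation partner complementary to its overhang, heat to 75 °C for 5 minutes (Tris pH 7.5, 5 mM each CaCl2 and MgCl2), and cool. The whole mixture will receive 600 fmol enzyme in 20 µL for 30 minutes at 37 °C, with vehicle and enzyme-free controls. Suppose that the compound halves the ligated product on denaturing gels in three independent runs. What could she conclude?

The obvious reading is that the compound inhibits topoisomerase I. The enzyme cleaves the hairpin and joins it to the annealed partner, so less ligated product means that fewer cleavage and ligation cycles were completed.

One might wonder about the surplus partner, since the mixture is used without purification. Annealing leaves roughly 25 pmol of free short strand, or 1.25 µM, against 30 nM enzyme. Could it tie up the enzyme and distort the result? Topoisomerase I strongly prefers duplex DNA, so a short single strand is a poor competitor for the roughly equal concentration of annealed substrate carrying its cleavage site. The surplus also helps ensure that nearly every hairpin has a partner ready for ligation. Most importantly, the same amount is present in the vehicle and compound reactions. Any modest competition would lower both yields, and would not create a twofold difference between them. The enzyme-free control establishes that the product requires enzyme, and three independent runs make a loading or pipetting accident unlikely.

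The obvious reading therefore holds. She can conclude that, at the concentration tested, the compound inhibits human topoisomerase I cleavage-ligation activity in vitro, reducing the 30-minute yield by about half. This readout covers the whole reaction, so it does not specify whether binding, cleavage or ligation is the step affected.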